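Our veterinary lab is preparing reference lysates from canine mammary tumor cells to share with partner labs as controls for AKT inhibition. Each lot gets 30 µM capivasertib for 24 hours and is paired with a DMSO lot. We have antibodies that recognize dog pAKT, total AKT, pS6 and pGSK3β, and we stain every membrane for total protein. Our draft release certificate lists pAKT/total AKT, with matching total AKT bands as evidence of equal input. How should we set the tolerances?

The full day at 30 µM is what stands out. Such prolonged exposure to an ATP-competitive inhibitor can reduce the amount of AKT, so your certificate could reject good lots as underloaded while reporting an inflated ratio. How much your dog cells will lose, if any, has to be measured.

Certify equal input from the protein stain. Express each target as (signal/stain in the drug lot) / (signal/stain in the DMSO lot). Release a lot when loading is even and pS6 is reduced, with lower pGSK3β as confirmation. List total AKT for information, with the words "may be decreased or unchanged."

For tolerances, prepare about three independent trial lots with extra DMSO dishes, and check that the cells remain viable. Place the limits so that treated lots pass while DMSO dishes compared with each other fail, and settle them before production.

Print an expected pAKT direction only after those trials. Capivasertib generally raises pAKT despite blocking the kinase, but decreases occur with this class in some settings.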